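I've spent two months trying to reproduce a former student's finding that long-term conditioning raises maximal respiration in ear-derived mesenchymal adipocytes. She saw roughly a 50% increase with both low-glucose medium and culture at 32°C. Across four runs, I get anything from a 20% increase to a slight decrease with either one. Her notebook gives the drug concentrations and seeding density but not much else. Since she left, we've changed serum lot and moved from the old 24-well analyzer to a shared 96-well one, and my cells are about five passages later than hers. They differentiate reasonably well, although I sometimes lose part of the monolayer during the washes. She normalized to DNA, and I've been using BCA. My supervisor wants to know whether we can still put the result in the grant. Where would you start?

I'd start with cell loss and normalization, using one plate of her earliest frozen cells alongside yours. For now, I wouldn't present the 50% increase as established. If her raw data hold up, it could go in as a preliminary observation with the replication trouble stated, but no aim should depend on it.

Patchy monolayers could explain your scatter, especially as the 96-well probe samples a tiny central area. BCA also picks up residual albumin and coating, and lipid interferes with it. If conditioning increases protein per cell, dividing by protein could hide an effect that DNA reveals. Compare her raw OCR with yours as treated-to-control ratios, omitting wells you know were damaged. If her increase appears only after normalization, look closely at her DNA values.

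Next I'd suspect passage and serum, since both treatments weakened together and either change can alter adipocytes that still look well differentiated. Her FCCP dose may also be wrong for your conditions, so titrate about 0.25 to 4 µM in each group, and check that seeding density was scaled to wells with roughly 40% of the area.

Then run early and current passages under control, low-glucose and 32°C conditions, with at least six wells each, adding the old serum if any remains. Coat the plate, wash by hand leaving some liquid behind, and image before and after. Normalize to DNA or nuclear counts, with BCA on sister wells. Recovery in both passages points to the assay, while recovery only in early cells or old serum identifies the culture problem. Ask her about conditioning length, feeding schedule and assay temperature first, as low-glucose cultures can run out of glucose between feeds.

If the 32°C cells still show no gain, especially if their basal rate is raised and close to their maximum, assay them and their controls at both 32°C and 37°C. Measuring cool-adapted adipocytes at 37°C can hide a higher maximum, though that may not apply to your cells and wouldn't explain the low-glucose result.

If three independent differentiations still show little, report the smaller effect or drop the claim, and pitch conditioning as a question the grant will test.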